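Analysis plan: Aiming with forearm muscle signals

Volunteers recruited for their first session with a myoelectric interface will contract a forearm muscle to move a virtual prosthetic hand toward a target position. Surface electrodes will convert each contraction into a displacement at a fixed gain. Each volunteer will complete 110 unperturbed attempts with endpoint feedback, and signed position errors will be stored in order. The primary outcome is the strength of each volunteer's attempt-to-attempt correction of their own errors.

A rate computed from all attempts would mistake learning the interface for routine correction, because large, same-signed initial errors pull the estimate downward. We will therefore analyze each volunteer's steady state. Beginning with the final ten attempts, we will enlarge the window backward, one attempt at a time, to the first. We will retain the window whose robust mean error has the narrowest 95% confidence interval, confirming that its errors are level and near zero. There we will robustly fit e[t+1] − e[t] = b0 + b1·e[t] and report −b1 as the correction index.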